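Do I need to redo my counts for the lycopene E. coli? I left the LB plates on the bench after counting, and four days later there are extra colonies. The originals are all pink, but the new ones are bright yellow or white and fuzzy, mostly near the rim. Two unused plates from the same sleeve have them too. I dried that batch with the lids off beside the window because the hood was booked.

No, your original counts should stand, provided the colonies you counted were the pink ones and the plates looked clean at the time. The newcomers are almost certainly airborne contaminants that landed while the plates were drying. Their appearance on unused plates points to the batch rather than your culture or diluent.

The bright yellow colonies are probably Micrococcus or a similar bacterium from dust or skin, and the fuzzy white ones are molds. Both commonly take several days to appear at room temperature, so they are unlikely to have affected E. coli that had already grown up. I'd only repeat a count if you included pale or doubtful colonies, or if you were scoring the proportion of nonproducers. Even then, checking your recorded number against a photo or the pink colonies still there may settle it.

Note the late contamination in your notebook, tape the moldy plates shut and put them in the autoclave waste without opening them. Discard the rest of that batch too, since plates that look clean may just be slower to show it. If you need the strain again, go back to your glycerol stock, because mold spores travel easily across a plate.

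Next time the hood is booked, leave the plates closed and inverted at room temperature for a day or two, away from the window. If you're in a hurry, 20 to 30 minutes in a clean 37 °C incubator, agar side up with the lids slightly ajar, usually does it. Incubate one uninoculated plate alongside each experiment as a check. It's also worth photographing plates when you count them and then storing them sealed at 4 °C, so you have a record if anything turns up later.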